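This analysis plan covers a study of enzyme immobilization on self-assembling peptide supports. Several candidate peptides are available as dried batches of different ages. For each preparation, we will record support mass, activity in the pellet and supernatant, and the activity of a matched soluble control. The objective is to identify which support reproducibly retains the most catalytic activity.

Ranking supports grown around the enzyme could reward storage history, because monomers can inhibit and older powder may be partly assembled. We will therefore assemble each support without enzyme, pellet it, discard the monomer-containing liquid, and load the resuspended structures. The primary outcome will be total activity after repelleting divided by control activity, replicated across independent batches. Because evidence beyond RubisCO is lacking, we will first assay enzyme alone and with matched concentrations of fresh monomer or purified structures. Co-assembly will remain eligible wherever monomer proves harmless.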